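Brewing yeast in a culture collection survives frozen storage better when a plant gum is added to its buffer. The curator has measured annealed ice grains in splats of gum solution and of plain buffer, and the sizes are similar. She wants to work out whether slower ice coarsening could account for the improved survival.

Let plain buffer give grain size B. Suppose gum multiplies this by a, yeast by c, and their combination by a further factor j. Her measurements give Ba/B = a, which says nothing about j. Yet her stored mixture gives Bacj.

She therefore needs two more splats, yeast alone and yeast with gum, both at storage density. Their ratio is Bacj/Bc = aj, and dividing by a isolates j. If replicates put both aj and j clearly below one, the gum inhibits in a cell-dependent way, even when a equals one. Whether yeast does this remains an open question until she measures it.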